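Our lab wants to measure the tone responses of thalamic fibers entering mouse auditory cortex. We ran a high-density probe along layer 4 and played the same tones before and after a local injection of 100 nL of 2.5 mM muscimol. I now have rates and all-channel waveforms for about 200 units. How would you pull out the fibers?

The customary filter keeps units whose rates hold steady, but it discards real thalamic fibers, which cortical muscimol can slow roughly fivefold. Instead, find regions where cortical cells nearly stopped, and divide each unit's drug rate by its baseline. Shortlist those retaining clearly more than their neighbors, provided their average waveform has a widespread second peak lasting over 1 ms. Confirm by silencing the medial geniculate, which should extinguish what remains. Do run that check, as this guidance comes from visual cortex and other groups' findings are inconsistent.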